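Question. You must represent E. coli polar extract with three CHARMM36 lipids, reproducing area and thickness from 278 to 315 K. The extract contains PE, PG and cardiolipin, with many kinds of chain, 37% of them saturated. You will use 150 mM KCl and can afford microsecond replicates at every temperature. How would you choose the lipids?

Model answer. Slow relaxation in the cold is the usual worry, but microsecond replicates allow convergence to be assessed.

The harder problem is replacing many molecular shapes with few, since uniform components generally stack more tightly. Minor chains probably loosen this extract, so keeping only the dominant native ones can give a bilayer that is too compact, thick and ordered, particularly at 278 K.

I would classify every chain as saturated, unsaturated or cyclopropanated, and match those fractions alongside the headgroups. Palmitoyl at every sn-1 would force 50% saturation, so one lipid needs two kinked chains. I would also use non-native 18:1 Δ9 for Δ11, because a kink nearer mid-chain can compensate for the missing diversity.

This suggests 72% POPE, 23% PG with two cy17:0 cis-9,10 chains, and 5% cardiolipin with one cy17:0, one oleoyl and two palmitoyl chains. As other groups report mixed results, I would verify area, thickness and tail order against a full-composition model across the range.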